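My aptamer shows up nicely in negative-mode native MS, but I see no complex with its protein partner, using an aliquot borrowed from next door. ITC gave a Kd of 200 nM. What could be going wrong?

My first suspect is the borrowed aliquot's storage buffer, since salt, glycerol or detergent can wipe out protein and complex signals while the aptamer still shows. Spray the protein alone at 5 µM in positive mode. A hump or nothing points to the first cause below, while clean peaks at the right mass point to the others.

1. The protein is dirty or too dilute. Exchange it into 150 mM ammonium acetate, near pH 7, through two successive spin desalting columns, then remeasure A280. Detergent often survives this, so ask what was in the tube.

2. The complex isn't reaching the detector. Settings that suit a free aptamer may transmit larger ions poorly. Extend the range to about m/z 8000, raise the backing or trapping gas pressure, and step up the source voltages from gentle values. Try positive mode too, which often works better for protein/aptamer complexes.

3. The spray solution doesn't support binding. With your Kd, 5 µM of each partner gives about 80% complex, but 100 nM gives under 30%. If the ITC buffer contained magnesium or potassium, try 0.1 to 0.2 mM magnesium acetate or, for a G-quadruplex, up to 1 mM potassium acetate. Refold the aptamer as you did for ITC, adding magnesium after heating if it's RNA, and incubate with protein for 20 minutes.

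4. The protein differs from your ITC material. Check its construct, tag and freeze-thaw history. Shortened aptamer peaks after mixing suggest nuclease contamination, which calls for a cleaner prep.

If you still see only free partners, run a native gel shift in both ITC buffer and ammonium acetate. Binding in neither implicates the aliquot, binding only in ITC buffer implicates the spray solution, and binding in both sends you back to instrument tuning. Should the complex need nonvolatile salts, try submicron tips, or get the stoichiometry by SEC-MALS in the ITC buffer.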